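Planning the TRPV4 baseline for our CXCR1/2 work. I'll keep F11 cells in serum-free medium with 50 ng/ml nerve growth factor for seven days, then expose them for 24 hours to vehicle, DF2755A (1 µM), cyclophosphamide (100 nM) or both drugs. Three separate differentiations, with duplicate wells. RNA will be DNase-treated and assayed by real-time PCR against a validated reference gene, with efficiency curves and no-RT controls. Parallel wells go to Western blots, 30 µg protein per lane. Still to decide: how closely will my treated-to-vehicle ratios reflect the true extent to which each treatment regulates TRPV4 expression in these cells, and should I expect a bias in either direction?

Your signal starts with the cells still attached at harvest, so the first possible loss is cell death. To distort a normalised ratio, a treatment would have to stress the cells substantially or remove a subpopulation with unusual TRPV4 levels. That is unlikely with 1 µM DF2755A or 100 nM cyclophosphamide, which is far below cytotoxic concentrations of the parent drug. Any attrition from the serum-free week is shared with vehicle.

The transcript then passes through extraction, reverse transcription and amplification. Losses there should be similar fractions in every group and cancel, while your controls cover genomic DNA, efficiency and normalisation. F11 is a rat–mouse hybrid, so species-specific primers could miss some transcripts, but this would only skew the ratio if the two species' copies responded differently. Primers in shared sequence avoid the issue. Likewise, some TRPV4 protein will remain in the lysis pellet or transfer incompletely, but there is little reason for that fraction to depend on treatment. Bands within the linear range should preserve the ratio.

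The remaining question is what the cells actually receive. Cyclophosphamide needs activation, mainly by liver cytochrome P450 enzymes, and F11 cells probably generate very little acrolein or phosphoramide mustard. That limits the biological effect, but does not bias your measurement of it.

I would expect your ratios to track the true regulation in these cells, with no consistent bias in either direction. As a rough guide, twofold changes should be clear, whereas 20–30% changes may be lost in scatter, especially on blots. Messenger RNA and protein may legitimately differ at 24 hours. A cyclophosphamide ratio near one would be unsurprising, and would describe the parent drug only. Modelling the exposure in cystitis would require acrolein or 4-hydroperoxycyclophosphamide.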